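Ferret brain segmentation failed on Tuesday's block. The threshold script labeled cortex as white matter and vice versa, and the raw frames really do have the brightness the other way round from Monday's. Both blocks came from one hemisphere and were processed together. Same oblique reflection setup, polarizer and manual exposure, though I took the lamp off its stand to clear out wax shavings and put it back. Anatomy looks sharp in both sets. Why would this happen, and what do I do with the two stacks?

The lamp almost certainly went back at a different angle or rotation. Near Brewster's angle, about 57° from the normal, a few degrees can reverse gray and white matter brightness while everything stays sharp, probably by changing how much the wax reflection swamps light from the tissue. If the polarizer is on the lamp, it may have turned too. A differently tilted or oriented block is the next candidate.

1. Put Monday's block back under the current setup. If its contrast is now reversed, the setup changed. If not, compare how the two blocks are mounted.
2. Without cutting, adjust the lamp until Monday's appearance returns, touching the polarizer only if that fails. For future blocks, try a few degrees above exact mirror alignment. Faint anatomy under strong knife lines means too close, and visible buried tissue means too far. Mark both positions and take a reference image each session.
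3. Keep both raw stacks and segment them separately, swapping the class assignment and choosing a new threshold for Tuesday. Correct uneven illumination and mask the wax first. Simply inverting the images won't make their intensities equivalent.
4. Check the labels against known anatomy at several depths, ideally with a few myelin-stained sections. Reslice each stack to look for smearing along the cutting depth, which suggests show-through, then register and join the label volumes.

If thresholding remains patchy, train a pixel classifier such as ilastik separately on each stack. Both should be usable for shapes and volumes once the boundaries check out, but don't compare brightness between them.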